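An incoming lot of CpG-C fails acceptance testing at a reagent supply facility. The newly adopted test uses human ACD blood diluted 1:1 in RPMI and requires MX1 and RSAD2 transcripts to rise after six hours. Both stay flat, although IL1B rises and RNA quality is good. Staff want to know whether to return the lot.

Hold the lot and retest it, because good material could fail this specification. In this preparation, the oligonucleotides CpG-C and ORN-8L tend to induce IL-1/NF-κB genes without the interferon seen in isolated mononuclear cells. The small molecules R837 and R848 still induce interferon.

Experience differs across labs, so check locally. Titrate the lot in blood and mononuclear cells from the same donors, alongside R848 and IFN-α. If the blood controls work and the lot induces interferon only in isolated cells, move acceptance testing to those cells. Exclude endotoxin before release.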